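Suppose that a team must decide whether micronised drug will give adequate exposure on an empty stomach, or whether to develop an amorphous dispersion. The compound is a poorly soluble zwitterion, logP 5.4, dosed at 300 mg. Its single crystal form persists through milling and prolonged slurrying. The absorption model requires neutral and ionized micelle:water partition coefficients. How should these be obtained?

A change of solid form during equilibration is the usual worry, but this crystal survives both milling and slurrying.

Less obvious is that the coefficients must come from an artificial fluid and then serve for a natural one. Mixed aggregates take up a solute according to what they are made of. A model that counts only their amount will carry the behaviour of the laboratory mixture into every prediction.

Here the default mixtures, FaSSIF and FeSSIF, contain no fatty acids, although intestinal micelles do. If they flatter fasted solubility, micronisation could look sufficient and a necessary dispersion could be abandoned.

For a lipophilic zwitterion, oleic acid can reduce fasted solubility about twofold, while its effect in fed media can reverse with pH. Standard coefficients can therefore overstate fasted exposure and understate dependence on food. Micelle charge may be responsible, but this is unproven, and evidence from one compound cannot fix the direction for another.

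The team should prepare fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with five times each. Matched versions should also contain oleic acid and cholesterol, at 0.53 and 0.027 mg/mL (fasted) or 6.5 and 0.72 mg/mL (fed). Measure fasted solubility at pH 6.5 and fed solubility at pH 5, 6.5 and 7. Fit the standard and supplemented pairs separately, simulate the micronised product with both, and base the provisional decision on the supplemented set.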